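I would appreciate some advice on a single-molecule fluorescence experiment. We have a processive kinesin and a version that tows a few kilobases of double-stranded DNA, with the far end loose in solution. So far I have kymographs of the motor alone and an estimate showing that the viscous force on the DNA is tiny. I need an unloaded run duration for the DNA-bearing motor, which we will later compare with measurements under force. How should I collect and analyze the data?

Allow for the DNA-bearing motor to show longer runs, despite the tiny force. A run visibly ends only when the motor gets away from the microtubule. DNA of this size diffuses roughly ten times more slowly than the motor, which gives it extra time to reattach. Diffusing a distance x takes about x²/(2D), where D is the diffusion coefficient. Over tens of nanometers that is under a millisecond, so your camera would join successive runs together.

1. Budget for an increase of around 35 to 50%, the rough figure for kinesin-1 with 3 kb. Support for it is limited, and it may vary with motor, cargo and salt. Use long movies, gentle illumination and long microtubules so that you would capture the tail even at twice the mean.

2. Give the DNA its own color, and sort runs by colocalization. Many motors may carry nothing, and mixing them in conceals the effect. Analyzed separately, they provide a control in the same chamber.

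3. Apply one minimum duration to both fits. Resample each group with replacement, refit, and take the middle 95% of the resulting ratios of means as your interval.

4. Interpret the ratio with τ_cargo = τ_bare/(1 − p), where p is the chance that cargo converts an escape into an unseen rebinding. A ratio of 1.5 needs only p = 1/3. This assumes short gaps and the same intrinsic detachment rate. Merged runs are still exponential, so a clean fit does not rule them out.

5. Verify that velocity is unchanged and that DNA without motor does not bind microtubules. Rebinding has been inferred rather than seen, so check whether shorter DNA or more salt lowers the ratio.

6. Report the bare-motor duration too, since your unloaded reference may be inflated. Do not carry the factor into the force data. A stretched tether pulls a detached motor backward, revealing a slip unless it is too small to resolve.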